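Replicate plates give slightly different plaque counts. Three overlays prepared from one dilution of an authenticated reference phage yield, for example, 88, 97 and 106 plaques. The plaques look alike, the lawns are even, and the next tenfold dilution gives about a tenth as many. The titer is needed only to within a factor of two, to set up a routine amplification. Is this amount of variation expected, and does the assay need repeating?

Yes, that variation is expected, and the assay does not need repeating. Plaque counts follow Poisson statistics, so a mean of 97 carries a standard deviation of about 10 from sampling alone, and these plates show 9. With 291 plaques counted in total, the 95% counting uncertainty is about 12%, comfortably within a factor of two. The proportional drop at the next dilution supports the result.

Divide 97 by the volume plated in milliliters and by the dilution, then set up the amplification. For example, 0.1 mL of a 10^-7 dilution gives 9.7 x 10^9 PFU/mL, which can be treated as 10^10.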